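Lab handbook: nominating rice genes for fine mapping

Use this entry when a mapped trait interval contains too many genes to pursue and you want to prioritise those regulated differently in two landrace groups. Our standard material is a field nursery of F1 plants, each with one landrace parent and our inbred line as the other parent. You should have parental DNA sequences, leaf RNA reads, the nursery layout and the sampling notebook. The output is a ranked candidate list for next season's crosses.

1. Establish how the leaves were taken. The groups should stand in adjacent pairs within randomised blocks and be cut alternately, with order, time, team and position noted. Alleles can differ in their sensitivity to light, heat and the clock, so even a ninety-minute round can alter more ratios than ancestry does. Working fast or matching stages is no substitute.

2. Plot group against cutting order. This step matters most. If one group follows the other, mark the comparison as confounded and arrange interleaved resampling before nominating anything, because adjustment would be extrapolation. A trend inside a group is a warning, but finding none proves nothing.

3. Call SNPs from parental DNA and phase them against our inbred, so that reads can be assigned to a parent. Swap alleles, remap, and drop reads that map differently, since they bias the ratio.

4. Within each sample, retain SNPs with both alleles seen, at least ten reads and an absolute log2 ratio below two. This removes unreliable sites at the cost of some real extreme imbalance. Count each assignable read once per gene to avoid overstating the evidence.

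5. Fit log2(landrace/inbred) = group + block + team + cubic order within team, to separate ancestry from drift during sampling. Apply precision weights, add design covariates such as latitude of origin, and use a simpler curve for small collections.

6. Report the numbers of genes associated with order and with group, and give group effects before and after adjustment. For linear drift, the unadjusted bias is the slope multiplied by the gap between the groups' mean collection times. Order also follows field position, so do not infer a mechanism.

7. Confirm that log ratios are roughly symmetric around zero in each sample, that variation exceeds counting noise, and that siblings agree best where they share haplotypes. These checks test the counting and cannot overrule step 2.

8. Rank the interval's genes by adjusted evidence. Survivors support cis-regulatory divergence in nursery leaves, and any link to the trait or to adaptation remains to be tested.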